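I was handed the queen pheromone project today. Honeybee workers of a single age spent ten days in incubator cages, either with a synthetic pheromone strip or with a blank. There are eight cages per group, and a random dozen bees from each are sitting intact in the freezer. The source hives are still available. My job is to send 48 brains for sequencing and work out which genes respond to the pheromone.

Most people would simply pull three bees per cage. But by day eight some caged workers turn forager-like, shifting hundreds of brain genes, and I could mistake a lopsided draw for a response. I'll first classify every bee by cuticular hydrocarbons against hive nurses and foragers, checking that the forager-like ones average lighter with smaller hypopharyngeal glands. Queen pheromone may itself delay maturation, so I must test that. If it does, I'll draw randomly and report results with and without state. Otherwise, I'll balance states between groups and adjust for state.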